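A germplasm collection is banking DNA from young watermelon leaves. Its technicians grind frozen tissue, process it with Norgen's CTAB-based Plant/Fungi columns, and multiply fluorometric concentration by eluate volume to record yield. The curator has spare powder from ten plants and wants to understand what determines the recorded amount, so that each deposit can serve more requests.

DNA reaches the eluate only if it leaves the tissue and is captured by silica. Write yield as Y = D × R × B, where D is the DNA present, R the fraction released, and B the fraction bound and eluted.

The usual 65°C incubation aims to raise R. Fine grinding may leave little to gain there, while heat may dissolve polysaccharides that lower B. Although this mechanism remains unproven, it shows how heating could lose DNA.

Equal masses of one powder share D, so dividing their yields cancels it:

Y(25°C)/Y(65°C) = [R(25°C)/R(65°C)] × [B(25°C)/B(65°C)].

Therefore, halve each powder, using at most 100 mg per tube. Lyse one half at 25°C and the other at 65°C for ten minutes, changing nothing else. Because the effects multiply, average their logarithms:

Fold change = exp(mean(ln(unheated yield / heated yield))).

For watermelon, expect around 1.5, making room temperature the sensible default. Evidence is limited to one laboratory, and the balance varies: Arabidopsis appears indifferent, while grasses and SDS-based kits should start heated. Calculate each species separately.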